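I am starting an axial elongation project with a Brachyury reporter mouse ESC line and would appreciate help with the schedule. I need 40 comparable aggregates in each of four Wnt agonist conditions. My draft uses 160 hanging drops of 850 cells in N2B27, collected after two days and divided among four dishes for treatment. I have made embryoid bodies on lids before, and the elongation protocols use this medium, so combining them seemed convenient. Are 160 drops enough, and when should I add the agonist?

You will probably get more than 160 aggregates, but they will not be comparable. At this density, N2B27 drops tend to contain several aggregates of different sizes by day two. Single aggregates are the norm in drops with serum and LIF, or in N2B27 in round-bottomed wells, and your draft matches neither. Because size affects elongation, changing the vessel is the most useful thing you can do.

1. Count a single-cell suspension and seed it in N2B27 into non-adherent, round-bottomed 96-well plates. Two plates cover 160 aggregates with spares.
2. Begin near 300 cells per well, and try roughly 200–800 with your line. Very small aggregates may grow badly, while those above about 600–800 cells often become disorganised or produce several outgrowths.
3. Inspect every well at 48 hours to confirm that it contains a single aggregate.
4. Apply the agonist from 48 to 72 hours. Wells alone will not give reproducible shapes if the timing is wrong.
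5. Treat each aggregate in its own well, because they can fuse in a shared dish.

If you are committed to lids, design the experiment around mixed sizes.

1. Shortly before collection, image about ten intact drops and calculate k, the mean number of aggregates in each. This behaviour has only thin, qualitative support, so measure the size spread as well.
2. Forecast the yield as 160 × k × the fraction recovered.
3. Take 850/k as the upper limit on average starting cells per aggregate. Equal spheres would have k^(-1/3) times the diameter of a single aggregate, although yours will vary.
4. Use the images to select the objective, field count and debris limit, keeping small aggregates in the analysis.
5. Present per-drop counts and the complete size distribution.
6. If the collected total falls well below the forecast, look for loss, fusion or too strict a limit, even if you have exactly 160.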